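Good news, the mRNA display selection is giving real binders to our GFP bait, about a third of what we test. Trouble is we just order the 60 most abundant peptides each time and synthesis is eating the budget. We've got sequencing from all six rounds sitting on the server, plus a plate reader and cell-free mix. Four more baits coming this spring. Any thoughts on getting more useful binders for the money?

I would use the cell-free mix to screen candidates before paying for synthesis, and choose them by family and enrichment. The top 60 probably include many close relatives, plus sequences that simply amplify well.

Cluster the reads from all six rounds, then favour families that rise steadily, especially through the middle rounds before the pool saturates. Take one or two members of each, including rarer ones that are climbing fast. Your tested peptides give you a free benchmark, so check which ranking best separates the known binders from the failures.

Order about 100 candidates as DNA, add a T7 promoter, ribosome binding site and tag by PCR, and express them in 5 to 10 microlitre reactions. With a luminescent tag such as HiBiT, you can measure expression, capture on immobilised bait, wash and read binding. Include wells without bait and normalise to expression. Short peptides can degrade in lysate, so use a small fusion partner or a purified system. Pilot this on ten known binders and ten failures, then synthesise only the best 10 to 15 per bait. If your peptides need chemistry the mix cannot reproduce, screen crude small-scale synthetic peptides instead.

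For spring, sequence a beads-only selection alongside each bait and compare across all four. Families that turn up everywhere probably bind the beads or tag and can be dropped.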